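Few responses in paired pipette recordings can be mistaken for few connections between rat hippocampal neurons. Optical recording can find many more, possibly because approaching pipettes spill nucleotides that silence synapses before anyone tests them.

Likewise, plant mitochondria stained with MitoTracker Red can look longer than those marked with a fluorescent protein, possibly through altered membrane voltage. Agreement between batches is no protection, since all are stained. In both cases, the method helps produce the finding.

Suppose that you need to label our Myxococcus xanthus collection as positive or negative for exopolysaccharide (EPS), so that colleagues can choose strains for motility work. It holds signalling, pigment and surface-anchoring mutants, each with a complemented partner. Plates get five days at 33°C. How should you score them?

Plate staining also exposes working cells to a reagent that can change them. Here the counterpart of the spill and the mitochondrial dye is Congo red, except that its effect depends on the strain. At the usual 20–30 µg/mL it can inhibit envelope mutants, so an anchoring mutant with normal EPS could be catalogued as negative. Complementation would rescue that spot too. The evidence rests on one mutant, so check each candidate.

1. Plate triplicate tenfold dilutions with and without Congo red.
2. Divide counts with dye by counts without, and compare with the parent.
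3. Stain on separate 0.5% agar plates with 50 µg/mL calcofluor white and 20 µg/mL trypan blue, including an EPS-deficient control.
4. Record reduced EPS only where growth is comparable and several stains are weak.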